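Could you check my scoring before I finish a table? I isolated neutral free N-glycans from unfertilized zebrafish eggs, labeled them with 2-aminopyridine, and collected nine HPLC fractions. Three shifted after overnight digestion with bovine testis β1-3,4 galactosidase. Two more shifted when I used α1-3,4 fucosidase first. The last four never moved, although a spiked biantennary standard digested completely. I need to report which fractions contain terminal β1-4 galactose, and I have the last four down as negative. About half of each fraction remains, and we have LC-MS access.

Change those four entries to "resistant, unresolved" for now. Zebrafish antennae can carry an extra β1-4 galactose on the galactose of Lewis x. This Galβ1-4Gal cap resists the bovine enzyme and also blocks your fucosidase, so a fully capped glycan survives both treatments while carrying the very residue you are scoring. Your standard only demonstrates cleavage of galactose from GlcNAc.

1. Obtain a composition for every peak by LC-MS. With your label, [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.
2. Flag hexoses beyond three core mannoses and one galactose per antenna. Free egg glycans often have a single core GlcNAc, so Hex5HexNAc3dHex2, at m/z 1808.69, fits two Lewis x antennae. Ions at 1970.75 and 2132.80 suggest one and two caps, although extra mannose or different branching could also explain them.
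3. Digest aliquots with a β1-4-specific galactosidase beside inactive-enzyme controls. Include the fractions that shifted, since bovine enzyme sensitivity also fits β1-3. Test the enzyme on a known Galβ1-4Gal glycan before believing any negative. The *Streptococcus pneumoniae* enzyme may cleave the cap, but needs that test too.
4. Give resistant peaks fucosidase followed by galactosidase. Losses of 146 and then 162 Da support uncapped, fucosylated antennae.
5. Run MS/MS on survivors and partial products. A Hex2HexNAc1dHex1 antenna fragment supports a cap without establishing linkage. If an enzyme passed your test, apply it, then fucosidase, then galactosidase again, checking each loss. Otherwise, use authentic standards or methylation analysis and NMR.

Report "present" where linkage-specific digestion or independent structural evidence shows the residue. Report "absent" only where composition, structural analysis, or digests validated on capped and fucosylated antennae exclude it for every peak in the fraction. Everything else stays unresolved. The two resistances are qualitative observations, so they cannot predict how many of your four fractions will prove positive.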